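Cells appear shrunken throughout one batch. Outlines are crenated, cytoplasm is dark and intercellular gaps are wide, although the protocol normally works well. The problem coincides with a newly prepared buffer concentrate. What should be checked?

Check the buffer's dilution and osmolality first, because this pattern strongly suggests a hypertonic solution.

- Confirm that the concentrate was diluted, since using 0.2 M stock instead of 0.1 M is an easy slip.
- Recheck weights, final volume and hydration state. Anhydrous salt weighed to a hydrate recipe makes the buffer too strong.
- Look for duplicated sucrose or salt, or excessive pH adjustment.

Measure the working buffer without fixative against an old batch. Expect roughly 200 to 230 mOsm/kg for plain 0.1 M phosphate, or about 290 for PBS. Without an osmometer, compare conductivity. If they match, check the fixative dilution.

Remake any suspect stock and test it on spare tissue. Fixed shrinkage won't reverse, so exclude this batch from morphometry.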